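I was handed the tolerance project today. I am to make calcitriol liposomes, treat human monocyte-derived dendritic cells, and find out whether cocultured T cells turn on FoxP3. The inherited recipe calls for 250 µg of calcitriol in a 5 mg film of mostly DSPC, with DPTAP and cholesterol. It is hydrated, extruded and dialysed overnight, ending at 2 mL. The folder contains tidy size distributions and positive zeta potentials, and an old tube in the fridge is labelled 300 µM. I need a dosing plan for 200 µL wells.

That label is exactly what I get by assuming complete loading, so I doubt anyone measured it. With DSPC and cholesterol I should expect only about 2% of the calcitriol to remain, making the label some fifty times too high. The folder cannot reassure me, because nearly empty vesicles have much the same size, polydispersity and charge as well loaded ones.

My first decision is therefore the phospholipid. Going anionic with DSPG would not help, but unsaturated DOPC should bring retention to around 60%. Tight packing of saturated chains may exclude the drug, though that is untested. Nothing here demands rigidity, so I will use DOPC.

Next I need a stock estimate. Micromolar concentration is 2.4 × input in µg × retained fraction / final mL, so 2.4 × 250 × 0.60 / 2 gives 180 µM. The old recipe would give 6 µM.

Can I reach the dose? Dendritic cells can become tolerogenic on less, but FoxP3 induction may take about 2.5 µM. That means under 3 µL per well with DOPC. With DSPC it means about 83 µL and roughly 1 mg/mL of lipid, which is impractical.

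I will set aside samples before extrusion and after dialysis, and measure drug and lipid by reversed-phase chromatography. Percent loading is 100 × final drug concentration / starting concentration, multiplied by final volume / starting volume if that changes. Comparing it with lipid recovery will tell me whether I lost drug alone or whole vesicles.

Each batch gets dosed from its own assay, with empty liposomes at matching lipid and free calcitriol alongside. My planning percentages come from a single laboratory and may shift with cholesterol content, drug ratio or purification. I will also reassay anything stored, starting with that old tube, since unchanged size tells me nothing about leakage.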